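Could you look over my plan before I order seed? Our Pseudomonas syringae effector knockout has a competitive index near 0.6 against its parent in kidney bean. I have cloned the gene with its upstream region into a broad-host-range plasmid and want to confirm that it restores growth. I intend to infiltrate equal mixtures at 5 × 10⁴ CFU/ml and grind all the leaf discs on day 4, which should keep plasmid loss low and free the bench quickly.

Order enough seed for harvests on days 4, 7 and 14, and declare day 14 your primary endpoint. Even native-promoter constructs can look useless through the first week, then appear to rescue fully late in the plateau. Measure plasmid loss by plating with and without its antibiotic instead of shortening the experiment. Run knockout against parent alongside complemented knockout against parent at every harvest, because recovery counts only if the complemented index exceeds that of a still-attenuated knockout. These dates rest on very few effectors, so use your series to see whether they suit yours.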